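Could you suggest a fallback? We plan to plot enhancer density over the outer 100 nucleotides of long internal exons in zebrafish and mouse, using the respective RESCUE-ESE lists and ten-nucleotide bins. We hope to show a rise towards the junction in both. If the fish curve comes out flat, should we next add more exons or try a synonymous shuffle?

Both options keep a separately predicted detector for each species. When a detector is tuned to the wrong thing, its silence looks like a property of the sample, however much you feed it.

The zebrafish list is probably such a detector. Dominated by C-rich, A-poor hexamers, it favours amino acids that fish exons avoid near junctions, although their boundary trends closely match mammalian ones. You might wrongly decide that fish lack enrichment, and shuffling would also discard the signal carried by amino acid choice.

Examine the lists instead, preferably before plotting. Set their base composition against coding sequence and verified enhancers. Then check that the amino acids each list favours become commoner towards junctions, over codons 2 to 34. If the fish list fails, try both the human list and the 34 shared hexamers. Neither is established in fish, so repeat the check on each before rescanning both species.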